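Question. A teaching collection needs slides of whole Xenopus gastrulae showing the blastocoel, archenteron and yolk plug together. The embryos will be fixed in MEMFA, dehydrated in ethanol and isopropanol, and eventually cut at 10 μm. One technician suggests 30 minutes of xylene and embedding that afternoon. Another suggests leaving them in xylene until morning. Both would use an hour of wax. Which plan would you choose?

Model answer. These specimens have little bulk but very dense contents. Such contents may exchange fluids far more slowly than their dimensions suggest, so a brief bath can leave behind a liquid that prevents the supporting medium from entering.

With the afternoon plan, the yolk would probably keep some alcohol and take up too little wax. The plug and the floors of both cavities could break away, spoiling the anatomy that the slides should teach.

Choose the second plan. Prolonged xylene does make many tissues brittle, but in yolk-rich early Xenopus embryos it is reported to improve sectioning, on one laboratory's qualitative evidence. After an hour in each absolute alcohol, clear for 12–16 hours, infiltrate at 65°C for one hour, and embed. Inspect a few spares for retained yolk and an unbroken blastocoel roof before processing the collection.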